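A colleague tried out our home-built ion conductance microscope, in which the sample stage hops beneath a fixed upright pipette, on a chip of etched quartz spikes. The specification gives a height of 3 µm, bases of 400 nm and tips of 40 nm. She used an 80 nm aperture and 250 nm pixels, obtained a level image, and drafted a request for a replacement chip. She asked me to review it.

The request should wait, because intact spikes could give this image. Whichever part moves, height registers only when current falls to the setpoint. These walls lean just arctan[(400 − 40)/6000] = 3.4° from vertical and scarcely obstruct current, while the tips are smaller than both aperture and pixel. The pipette can therefore reach the floor without recording the broadened peaks we would ordinarily expect.

She should rescan with the pipette about 35° above the chip surface, arranging for the hopping motion to follow the pipette's axis. The opening then faces the walls more directly. Isolated spikes need hops exceeding 3/sin 35°, about 5.2 µm, and cast shadows of 3/tan 35°, about 4.3 µm, which rotating the chip uncovers. Raw spikes will resemble steps. After slope correction, height is w sin 35° + u cos 35°, with w pointing back along the pipette and u perpendicular and upward.

Evidence for this disappearance is limited, so she should test a known array and use electron microscopy to check shape and contact damage.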